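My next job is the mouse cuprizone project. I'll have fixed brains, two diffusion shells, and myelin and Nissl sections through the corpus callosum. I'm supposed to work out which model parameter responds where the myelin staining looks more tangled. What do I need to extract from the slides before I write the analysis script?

Tangled regions may also be myelin-poor, so a lone dispersion slope could mix effects. In fixed, partly lesioned macaque white matter, it confidently suggests extra-axonal signal replacing intra-axonal signal, while adjustment recovers fibre dispersion. Little separates those patterns except a slight spherical mean shift.

For mice, I need to check. I'll extract density and dispersion from both stains, regress each shell's mean and anisotropy on all four, and compare with myelin dispersion alone on identical voxels. If they disagree, and the joint slopes visibly match their winning prediction, I'll use the joint answer.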